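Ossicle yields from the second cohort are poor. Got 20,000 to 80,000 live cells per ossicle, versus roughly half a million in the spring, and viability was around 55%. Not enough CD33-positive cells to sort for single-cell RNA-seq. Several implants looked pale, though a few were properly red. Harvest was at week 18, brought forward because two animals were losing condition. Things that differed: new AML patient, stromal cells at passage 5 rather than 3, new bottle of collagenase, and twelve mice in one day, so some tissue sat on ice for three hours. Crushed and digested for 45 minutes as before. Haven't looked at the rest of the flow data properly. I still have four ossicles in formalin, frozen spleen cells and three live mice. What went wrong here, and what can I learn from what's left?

My best bet is that the long harvest killed many of the cells, on top of some ossicles forming poorly. A viability of 55% can't by itself explain a 6- to 25-fold drop, so there were probably also fewer cells present or released.

1. Processing is the first suspect, through the wait or the new collagenase. Plot yield and viability against harvest order: a decline implicates the wait, while uniformly poor results, even from early red ossicles, implicate the enzyme. Compare lots on spare mouse bones, matching activity rather than weight.
2. The passage 5 stroma may have made less marrow. Decalcify the four fixed ossicles in EDTA and get H&E and human CD45 or CD33 staining. Fibrous or solid implants with little cavity mean going back to passage 3 or earlier. Pale ossicles can also be packed with leukemia, so color alone won't tell you.
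3. This AML may engraft poorly. In your existing flow files, plenty of mouse CD45 cells with few human ones points to the patient sample, and you'd want a higher dose or more time. Few of either points to the causes above.
4. Graft-versus-host disease could explain both the sick mice and empty marrow. Stain the frozen spleen for human CD45, CD3 and CD33. Abundant T cells call for OKT3 or CD3 depletion next time, whereas abundant blasts suggest advanced leukemia. Check the injection route too. OKT3 pretreatment can fail when a weak AML goes directly into ossicles, perhaps because coated T cells escape clearance there. With OKT3 alone, inject intravenously, which seeds ossicles about as well, and deplete CD3 before any direct injection. This may not hold in every lab, so check monthly bleeds for CD3 and confirm ossicle engraftment at harvest.

Do the flow review and histology first, provided the three live mice stay well. Then harvest one, with a femur for comparison. Crush immediately into cold medium with 2% serum, set aside the released cells, and digest only the fragments, for about 30 minutes at 37°C with DNase. Counting the two fractions separately shows whether digestion is hurting.

For sequencing, limit harvests to three or four mice, pool each animal's ossicles and aim to sort 20,000 to 50,000 live CD33-positive cells. If numbers still fall short, hashtag and pool the mice.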